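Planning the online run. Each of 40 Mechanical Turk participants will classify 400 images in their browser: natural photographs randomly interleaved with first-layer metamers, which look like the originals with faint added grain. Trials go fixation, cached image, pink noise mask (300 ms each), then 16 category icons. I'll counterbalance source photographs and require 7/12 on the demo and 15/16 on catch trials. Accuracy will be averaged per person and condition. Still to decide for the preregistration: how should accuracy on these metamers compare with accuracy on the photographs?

I'll begin with what the observer actually sees. A network's first layer usually preserves most of the image, so matching its activations leaves little freedom to alter the object. These metamers fit that description, since they look like the originals with faint grain. The outlines, parts and textures needed for a 16-way choice are still there.

My first worry is timing on other people's computers. Caching removes the connection from the presentation itself, and a frame or two of error at 60 Hz is about 17 to 33 ms out of 300. To hurt recognition substantially, exposure would probably need to fall to around 100 ms or less on many trials, which is unlikely. Even if home viewing lowers accuracy somewhat, random interleaving gives both image types the same screens, glitches and lapses. To create a gap, timing errors would have to affect metamers selectively, and I see little reason for that with such similar images.

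I also wonder whether the grain could combine with the pink noise mask to make metamers harder. That could matter for strong noise or exposures near threshold. With faint grain and 300 ms of viewing before the mask, I'd expect a cost of a point or two at most, as a rough estimate. Counterbalancing deals with differences in photograph difficulty, and the screening should remove most inattentive participants.

I would preregister that accuracy on first-layer metamers will be about the same as on the photographs, with both high and far above the 6.25% chance level. My rough guess is 80 to 95% for each, depending on how ambiguous the photographs are. Because I'm predicting similarity, I'd specify an equivalence test on the within-person difference, with a margin such as five percentage points.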